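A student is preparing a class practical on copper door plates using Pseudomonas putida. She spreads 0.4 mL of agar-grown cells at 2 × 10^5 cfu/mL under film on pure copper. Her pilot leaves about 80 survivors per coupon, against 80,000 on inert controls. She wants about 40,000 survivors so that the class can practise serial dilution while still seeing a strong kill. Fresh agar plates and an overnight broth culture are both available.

**Which cells should she use?**

She should use the agar-grown cells and keep her pilot's contact time. For E. coli on copper, pre-culture and time influence killing much more than density does, and liquid-grown cells are less susceptible. Taking the convenient broth culture could change her result.

**What density should she try, and will crowding spoil the kill?**

Her reduction is R = log10(80,000 / 80) = 3. Density = desired survivors × 10^R / film volume, which gives 10^8 cfu/mL, prepared in 1/500 nutrient broth. Comparing binding capacity with copper release might suggest protection, but that treats the metal as a fixed dose. E. coli can keep roughly the same R up to 10^9 cfu/mL.

**Can she rely on that for her organism?**

No, she must test it. The evidence is narrow, varies among laboratories and may not extend to Pseudomonas. She should expose low, middle and high densities together, from at least three independent cultures, and regress R on log10 density. The slope's confidence interval should exclude any change large enough to spoil the practical.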